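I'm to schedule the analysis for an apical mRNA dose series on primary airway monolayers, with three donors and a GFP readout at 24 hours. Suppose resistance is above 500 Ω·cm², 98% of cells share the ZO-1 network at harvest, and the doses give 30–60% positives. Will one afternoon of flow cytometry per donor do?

Dissociation erases where each cell sat. Anything resting on a structure then gets credited to it, which matters when those extras could supply much of the signal. With positives at 1% or below, unpolarized cells atop a sealed sheet could supply all of it. I would then need orthogonal confocal views and separate tallies, plus unexposed inserts, earlier time points and washes to check for cells expelled after entry.

But only 2% of my cells lie outside the sheet. Even if every one glowed, a reading of 30% would still mean nearly 29% of integrated cells were positive. I'll book the three afternoons, dissociate the inserts, gate on live single cells, and report the GFP percentage for each dose and donor.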